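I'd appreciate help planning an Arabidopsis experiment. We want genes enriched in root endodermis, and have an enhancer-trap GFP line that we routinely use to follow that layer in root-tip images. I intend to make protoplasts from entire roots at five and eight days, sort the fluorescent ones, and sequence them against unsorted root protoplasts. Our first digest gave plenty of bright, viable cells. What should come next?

Find out what else is green before you sequence. In an image you identify endodermis by position, but protoplasts lose that information and every bright one gets collected. The fly btl enhancer illustrates the risk. It is standard for viewing trachea, yet also marks midline, amnioserosa, lateral ectoderm and endoderm, so sorting enriches trachea weakly and a midline correction is insufficient. I cannot tell whether your line is similarly broad, but this plan will show you.

1. Scan your exact line from root tip to cut end at both ages, including lateral root primordia. Use high gain, with nontransgenic roots to judge autofluorescence, and list all labelled cell types.
2. Sort trial batches at three brightness thresholds. For each, determine sorted-to-unsorted qPCR ratios for endodermal markers, markers of every other listed type, and a marker of a GFP-negative type.
3. Judge the whole panel. For a transcript confined to endodermis, expect approximately p/f, with p the endodermal proportion of sorted RNA and f that of reference RNA. Expression in other cells lowers the ratio, so no single marker measures purity. Signal from the negative type points to carryover, and a higher threshold may help. Another tissue's marker matching the endodermal enrichment points to the label itself.
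4. In that case, switch enhancers or require two colours that coincide only in endodermis. This matters more than refining the gates. Repeat the first three steps on the replacement.
5. Once you have profiles, divide genes into log2 signal intervals about 0.5 wide. Where in situ patterns exist, count those that are endodermal, ubiquitous, elsewhere or undetected, remembering that staining misses some transcripts.
6. If you achieve only modest enrichment, publish the population as GFP-positive root cells and confirm shortlisted genes by staining. It can still reveal differences between mutant and wild-type roots.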